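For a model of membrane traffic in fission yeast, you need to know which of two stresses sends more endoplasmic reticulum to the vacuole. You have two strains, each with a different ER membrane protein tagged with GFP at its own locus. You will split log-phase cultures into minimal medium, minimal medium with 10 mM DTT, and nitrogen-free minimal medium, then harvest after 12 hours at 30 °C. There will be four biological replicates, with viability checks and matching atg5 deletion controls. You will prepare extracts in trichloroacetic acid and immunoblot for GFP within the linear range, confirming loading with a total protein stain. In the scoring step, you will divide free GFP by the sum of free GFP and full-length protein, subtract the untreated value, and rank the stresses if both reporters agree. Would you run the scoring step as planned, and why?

Free GFP appears because vacuolar proteases destroy the membrane protein faster than its tightly folded tag. The atg5 deletions will show whether that band depends on autophagy, trichloroacetic acid should prevent cleavage during extraction, and the viability checks cover release by dying cells. With detection in the linear range, I trust the blot to report what is present at harvest.

But does the free GFP present at 12 hours represent everything delivered? GFP resists vacuolar digestion only partly, and its lifetime depends on acidity and protease activity. Nitrogen starvation raises the vacuole's proteolytic capacity. DTT disrupts disulfide formation in the ER, through which new vacuolar proteases must pass, so it could slow both the release of GFP and its destruction. I have no grounds to assume that equal delivery leaves equal bands under these two stresses.

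Suppose starvation delivers 40 of 100 reporter molecules, but 30 of the released tags are digested. The score is 10 divided by 70, or 0.14. If DTT delivers only 25 and all their tags are released and survive, it scores 0.25 and wrongly wins. Alternatively, reporter lying uncleaved in the vacuoles of DTT-treated cells would count as undelivered, biasing the ranking the other way. I don't know which effect would be larger.

Both reporters carry the same tag into the same compartment, so they could agree and both be wrong. Subtracting the untreated value cannot remove a bias caused by treatment, and the atg5 deletions say little about events after autophagic delivery.

I would therefore not rank the stresses on this score alone, though it may prove right. I would add a cycloheximide chase partway through each stress, measuring both bands per culture volume. Cleavage conserves their sum, so loss beyond that in the atg5 deletion roughly estimates GFP digestion. I would also image cells at harvest, looking for strong vacuolar fluorescence despite little cleavage. Only if the gap between the stresses clearly exceeded what those effects could explain would the ranking enter my model.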